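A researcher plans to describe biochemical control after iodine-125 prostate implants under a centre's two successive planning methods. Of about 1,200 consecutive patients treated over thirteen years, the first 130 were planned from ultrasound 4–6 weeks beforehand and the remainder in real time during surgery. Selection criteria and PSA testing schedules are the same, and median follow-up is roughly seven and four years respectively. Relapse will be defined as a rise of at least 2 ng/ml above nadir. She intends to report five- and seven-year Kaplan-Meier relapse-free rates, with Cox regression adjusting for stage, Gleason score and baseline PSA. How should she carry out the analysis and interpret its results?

Shorter follow-up does mean that fewer late relapses will have been observed in the real-time group. However, Kaplan-Meier estimates censor those men at their last PSA, and Cox regression compares men at the same time since implantation. With matching test schedules and no backdating of failure, unequal follow-up mainly costs precision. Substantial bias would require censoring to be related to prognosis, and with about 1,070 men accrued over many years, a useful number should reach seven years.

PSA also responds to benign prostate tissue. Even if no cancer recurred, some men would have a temporary bounce, usually within three years, and roughly a few percent to a tenth could cross the 2 ng/ml threshold. This can lower both curves, but would distort their comparison only to the extent that bounce rates differ. It could matter for a gap of a few points, but would hardly explain a large, persistent one.

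The methods were also used successively, so the first 130 men probably include the centre's learning period. Experience and changes in Gleason grading could favour the later group even if planning method made no difference, and her covariates cannot remove that.

Her planned analysis is suitable for describing these outcomes. She should measure time from implantation, date relapse when nadir plus 2 is reached, and censor at the last PSA. She should report five- and seven-year rates with confidence intervals and numbers at risk, together with the adjusted hazard ratio and a check of proportional hazards. Useful sensitivity analyses would truncate both groups at five years and reclassify rises that resolved without treatment. Any advantage should be described as better biochemical control in the real-time planning era, without attributing it to planning alone or dismissing it as an artefact of shorter follow-up.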